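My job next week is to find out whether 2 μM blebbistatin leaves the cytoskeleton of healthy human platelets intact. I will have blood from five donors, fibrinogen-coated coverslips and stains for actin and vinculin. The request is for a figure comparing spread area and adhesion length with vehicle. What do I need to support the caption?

Those two measurements won't support it. Mild myosin inhibition loosens actin bundles and vinculin clusters and dims myosin clusters in these cells, while area and adhesion length barely move. I need to look inside the structures.

I'll add a myosin IIA stain and a 3 μM blebbistatin control, labelling everything together. τSTED will give me summed cross-bundle actin intensity divided by width, plus median myosin cluster intensity. STORM with DBSCAN will give vinculin cluster area and localization density. I'll write "intact" only if the 2 μM group matches vehicle on these while the control shows loosening.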